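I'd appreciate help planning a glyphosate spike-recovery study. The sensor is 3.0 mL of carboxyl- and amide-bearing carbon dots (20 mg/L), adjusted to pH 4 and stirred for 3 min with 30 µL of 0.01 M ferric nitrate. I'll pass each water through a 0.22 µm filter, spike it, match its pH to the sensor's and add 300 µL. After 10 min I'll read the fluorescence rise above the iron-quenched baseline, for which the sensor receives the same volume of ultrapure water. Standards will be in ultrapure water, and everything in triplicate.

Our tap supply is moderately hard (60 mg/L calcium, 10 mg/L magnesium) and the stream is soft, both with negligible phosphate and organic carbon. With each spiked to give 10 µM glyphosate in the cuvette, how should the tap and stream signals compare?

The tap water brings calcium and magnesium, which could in principle compete with iron for the dots or tie up glyphosate, and your ultrapure baseline wouldn't correct for that. After the roughly elevenfold dilution, the cuvette holds about 135 µM calcium and 37 µM magnesium, against 90 µM total iron.

With only about a twofold excess, they would need affinities approaching that of ferric iron to compete, and they fall short by orders of magnitude. Both bind carboxylates weakly, especially at pH 4, where many of those groups are protonated, and neither is an effective quencher. Glyphosate's amine is also protonated at this pH, so these concentrations of calcium and magnesium bind very little of it, while ferric iron still binds strongly. Copper binds more tightly than the hardness ions, but even 0.1 mg/L from plumbing would give only about 0.15 µM in the cuvette, small beside 10 µM glyphosate. Hard water's bicarbonate could have shifted the pH, but your pH matching takes care of that.

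The tap and stream samples should therefore give essentially the same fluorescence rise, as glyphosate draws iron away from the dots to the same extent in each. Both should match the 10 µM ultrapure standard, with recoveries near 100% within your replicate scatter. To reach that concentration in the final 3.33 mL, spike each water to 111 µM.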